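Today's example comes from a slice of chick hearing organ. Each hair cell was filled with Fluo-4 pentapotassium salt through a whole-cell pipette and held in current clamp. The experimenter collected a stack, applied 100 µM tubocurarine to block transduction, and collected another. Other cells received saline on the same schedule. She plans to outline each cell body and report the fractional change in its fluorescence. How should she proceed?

Before we approve an outline, let us ask how the dye got in. When you bathe hair cells in an AM ester, it can cross organelle membranes, and it appears to collect in the mitochondria and vesicles beneath the cuticular plate. Those spots stay bright after transduction stops. If they supply a fraction f of the starting light, a true ratio r reads as f + (1 − f)r. That is why people using ester loading measure only the lower half of the soma.

Our experimenter, however, delivered the salt through a pipette. This form is charged and does not readily cross membranes, so it spreads through the cytosol without that route into organelles. Her whole-soma outline is appropriate, and discarding the top half would only cost her photons.

So we do the ordinary analysis. First, confirm that the baseline had settled before the drug arrived, because a cell that is still filling gets brighter on its own. Second, check that no soma pixels are saturated and that both stacks used identical settings. Third, set aside cells with failed recordings or visible damage, such as splayed bundles.

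Fourth, outline the entire cell body, leaving out the bundle and the pipette, which is full of dye. Use that outline at both times, correcting for any movement. Fifth, subtract the mean of a nearby cell-free area from each soma mean. Sixth, divide the value after the drug by the value before it. One minus that ratio is the fractional decrease.

Finally, compare these ratios with those of the saline cells, which tell you how much bleaching and rundown contribute. She should report the result as a change in fluorescence under her recording conditions, since she has not calibrated the dye. If the change turns out to be small, she has no reason to blame her outline.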